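An enzymologist would expect the enzyme SOD1, enlarged by an EGFP tag, to run clear of a mouse cell's own SOD1. But native gels also respond to charge and shape. The two run close together, and the tagged enzyme gets credit for both activities.

Microbiologists counting plasmids face something similar. A large DNA circle, once cut open, can land on a linear plasmid of similar length, and the two are counted as one. In both cases, position is treated as identity.

**Exercise.**

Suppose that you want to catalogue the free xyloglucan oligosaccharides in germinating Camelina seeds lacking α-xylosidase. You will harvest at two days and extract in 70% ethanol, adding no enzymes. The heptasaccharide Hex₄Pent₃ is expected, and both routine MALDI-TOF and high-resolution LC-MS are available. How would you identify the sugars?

**Solution.** Mass is another position that unlike molecules can share, with the expected one taking the credit. A MALDI peak corresponds to the band: at m/z 1101, the sugar's potassium adduct and an oxidized form's sodium adduct lie just 0.021 Da apart. Assuming potassium could leave a product out of the catalogue.

Oxidation can be substantial in the equivalent Arabidopsis seeds, so suspect it in Camelina. Choose negative-mode LC-MS/MS, where deprotonated ions carry no metal. Search for 1061.341 and its oxidized partner at 1077.336, then fragment the heavier ion. A cross-ring loss of 136 Da, replacing the usual 120, places the extra oxygen on the reducing-end hexose. List each confirmed form separately.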